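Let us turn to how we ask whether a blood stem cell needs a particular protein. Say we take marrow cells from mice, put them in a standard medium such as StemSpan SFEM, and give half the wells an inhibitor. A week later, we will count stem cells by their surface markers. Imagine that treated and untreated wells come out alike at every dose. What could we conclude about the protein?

We could not yet call it dispensable. Think of the APEX1 redox inhibitors. In SFEM they cause no detectable defect, even if you push the dose. Grow those mouse cells in polyvinyl alcohol medium, or PVA, and the same drugs cost you about half your phenotypic stem cells.

That masking isn't established for other targets, so check yours. Split each donor's cells between vehicle and inhibitor in both media, and compare absolute stem cell counts. If both media show nothing, report no detectable effect. If PVA reveals a loss, keep the target and continue in PVA.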